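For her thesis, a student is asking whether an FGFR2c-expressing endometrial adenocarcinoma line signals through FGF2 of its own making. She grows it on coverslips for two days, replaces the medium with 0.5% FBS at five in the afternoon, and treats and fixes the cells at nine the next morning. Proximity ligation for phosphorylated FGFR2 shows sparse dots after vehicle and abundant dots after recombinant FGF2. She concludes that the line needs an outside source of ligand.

**Why does the strong response fail to secure her conclusion?**

It shows only that the receptor and assay work. Sixteen hours of starvation may have suppressed the cells' FGF2, silencing a loop that operates during normal growth.

**What experiment should she do next?**

She should make 10% FBS her main condition and run 0.5% beside it, staining for endogenous FGF2 in both. Each condition gets four 30-minute treatments containing 5 µg/mL heparan sulfate: vehicle, 10 ng/mL FGF2, 300 nM infigratinib, and ligand plus inhibitor. She then counts dots per nucleus. Both conditions are necessary because this masking has thin support, and FGF signaling in certain other cancers carries on without serum.

**How should she read the outcome?**

FGF2 and inhibitor-sensitive basal dots that appear in full serum but dwindle after starvation suggest that her first result was a false negative. Neutralization would then identify the ligand, and knockdown would distinguish cellular supply from serum factors. If FGF2 expression survives starvation and basal dots remain at background, her negative result stands.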